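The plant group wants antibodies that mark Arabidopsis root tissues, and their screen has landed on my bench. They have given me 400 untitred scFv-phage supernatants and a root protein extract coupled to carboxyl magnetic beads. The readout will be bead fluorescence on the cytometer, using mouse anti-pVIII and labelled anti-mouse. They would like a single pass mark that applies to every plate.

A single pass mark only works if nonbinders read alike whatever their yield. With the customary wash before the primary, they may not, because concentrated phage leave more stuck particles to be labelled. I'll therefore keep unbound phage in the well during primary staining. They are thought to capture surplus antibody and take it away in the later wash.

My recipe is 100 µL of supernatant plus 40 µL of beads (around 200 ng of root protein), held at 4°C overnight. Anti-pVIII goes into that same liquid at 1 µg/mL. After an hour shaking at room temperature come a spin, one PBS wash and secondary at about 4 µg/mL. I'll provisionally pass anything whose geometric mean reaches double the average for phage without scFv.

I can't assume this transfers to plant extract. Beforehand, I'll dilute that control across our likely titres, stain it with and without an early wash, and adopt the more level, reproducible version. If anyone has a proven binder, I'll include it to watch for dimming. Hits still need titres, sequences and root sections.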